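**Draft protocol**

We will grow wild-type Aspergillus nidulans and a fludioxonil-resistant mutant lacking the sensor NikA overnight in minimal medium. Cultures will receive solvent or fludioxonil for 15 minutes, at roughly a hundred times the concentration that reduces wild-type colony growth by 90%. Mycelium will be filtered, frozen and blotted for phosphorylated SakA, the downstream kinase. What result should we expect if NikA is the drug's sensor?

**Comments**

The design disables a single route and scores an endpoint that others might also reach. When they do, the endpoint survives and the disabled route gets too little credit. Plants with defective cell-to-cell RNA movement, for instance, can still show the leaf bleaching used to report it, probably because sap and other channels deliver the RNA.

Phosphorylation is your bleaching, and such a large excess of drug may provide the other delivery route. Don't count on a flat mutant response. An increase could lead you to dismiss a real sensor.

In A. fumigatus, signaling depends on NikA at one and ten times the 90% inhibitory concentration (IC90), but partly bypasses it at a hundred times. The mechanism is unknown, and your species and medium may behave differently, so check as follows.

1. Confirm the wild-type IC90, treating the plate value as a rough guide for liquid culture.
2. Give both strains solvent and 1, 10 and 100 times that concentration.
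3. Compare each strain with its own solvent control, since resting phosphorylation may differ.
4. Decide dependence at the lowest doses that clearly activate wild type. If NikA is required there, the mutant should show no increase.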